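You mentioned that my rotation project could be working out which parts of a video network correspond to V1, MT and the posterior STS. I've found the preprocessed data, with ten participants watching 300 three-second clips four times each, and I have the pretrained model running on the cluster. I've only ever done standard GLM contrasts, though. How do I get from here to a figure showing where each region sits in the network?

I'd start with an encoding model, which is essentially a GLM with network features as regressors, scored on held-out clips.

First estimate one beta per clip presentation, for which GLMsingle works well, and average the four repeats. Define the regions from localizers if available, or otherwise an atlas such as Glasser's. Use agreement between repeats to estimate a noise ceiling, the best prediction the data allow.

Next, run the clips through the model in eval mode with its original preprocessing, saving 8 to 12 layers spanning its depth. Average over time and pool space to about 7 by 7, since V1 needs position information.

For each participant and layer, fit ridge regression with tenfold cross-validation over clips, using himalaya or scikit-learn. Do the scaling, PCA to about 100 components and penalty selection within the training folds to avoid leakage. Correlate predicted and measured responses, then average over each region's voxels.

Also run representational similarity analysis: compute one minus the correlation between patterns for every clip pair, then Spearman-correlate each layer's values with each region's. It doesn't reweight features as ridge does, so it can favor different layers even when both results replicate across participants.

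Plot score against layer, with one panel per method, one curve per region, error bars across participants and the noise ceilings. I'd expect V1 to peak earliest and posterior STS latest, though broad peaks are common. Claim what both panels support, which may be just the regions' order.

Start with V1 in one participant. If its scores are near zero, check that the clip order matches between betas and features.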